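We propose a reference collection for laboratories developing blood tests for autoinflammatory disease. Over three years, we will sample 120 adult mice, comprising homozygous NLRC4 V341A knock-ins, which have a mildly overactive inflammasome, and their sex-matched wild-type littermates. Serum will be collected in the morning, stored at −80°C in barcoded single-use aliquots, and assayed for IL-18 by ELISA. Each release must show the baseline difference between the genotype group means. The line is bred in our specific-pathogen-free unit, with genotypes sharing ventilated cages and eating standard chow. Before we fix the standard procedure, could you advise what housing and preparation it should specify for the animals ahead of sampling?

The ELISA records circulating IL-18, and the collection needs that to differ by genotype in resting animals. The main question is whether a mildly overactive NLRC4 requires a microbial stimulus that a clean unit might lack. That seems unlikely. V341A favours activation without the usual bacterial trigger, and pro-IL-18, unlike pro-IL-1β, is constitutively present, notably in intestinal epithelium that also expresses NLRC4. Both sensor and substrate should therefore be available without priming. A challenge would also destroy the baseline you intend to supply.

Shared cages could narrow the difference if it arose through transferable gut flora. Here the expected cause lies within each animal's own cells, so exchanging microbes should not equalise the groups. Flora may shift absolute concentrations over three years, but co-housed littermates experience that drift together. Separating genotypes would merely confound genotype with cage.

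Feeding, time of day and sex could each add variation. Standard chow, morning collection and sex matching already address these adequately, and there is no clear reason for fasting to sharpen the contrast. Individual values may overlap, but your release criterion concerns group means and tolerates that.

On the measurement side, an ELISA may pool free IL-18 with that held by its binding protein. This would matter for a claim about bioactivity, but does not undermine a concentration comparison using the same assay. Single-use aliquots at −80°C adequately address deterioration from storage and repeated thawing.

Specify the conditions you already have: specific-pathogen-free housing, sex-matched littermates of both genotypes sharing ventilated cages, standard chow and water freely available, and morning sampling without fasting or stimulation. No additional preparation is needed. I am reasonably confident that the knock-ins will show higher mean serum IL-18 under these conditions.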